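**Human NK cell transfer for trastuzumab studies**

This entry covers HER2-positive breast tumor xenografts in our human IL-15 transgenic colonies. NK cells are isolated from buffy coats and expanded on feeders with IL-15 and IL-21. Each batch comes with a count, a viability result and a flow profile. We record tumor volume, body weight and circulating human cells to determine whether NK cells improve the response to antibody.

Always finish the culture with a cytokine-free rest. Feeding cytokines until harvest seems protective, but it delivers activated cells that can cause IFN-γ release and sometimes severe weight loss in the first two days.

1. **Expand for about fourteen days, and grow a surplus.** Some cells will be lost during the rest. Avoid re-expanding thawed cells, which grow and engraft less well.
2. **Irradiate four days ahead of transfer.** This timing works but has not been optimized. Start NOG-IL-15 mice at 0.9 Gy, since they tolerate 1.5 Gy poorly. NSG-IL-15 mice accept 1.5 Gy but carry fewer circulating NK cells.
3. **Wash out the cytokines two to four days ahead, and never add them back.** Our default is 48 hours at one million cells per mL in RPMI with 10% serum. This is the critical step, because activation takes time to fade and a harvest wash gives it none. The mouse supplies IL-15 afterward, and neither engraftment nor antibody-dependent killing appears to suffer.
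4. **Run flow cytometry on both sides of the rest.** Falling CD69 indicates that the cells have quieted. Steady viability, CD16, NKp46 and NKG2D indicate that they remain fit for use.
5. **Wash and inject ten million cells intravenously, once.** Take baseline and daily weights so that early losses are caught, and follow the approved humane endpoints.
6. **Qualify every donor in irradiated mice before a full study.** Support for resting is still slim, and donors differ. Require stable weight, negligible plasma human IFN-γ and detectable human CD45⁺CD56⁺ cells around week three. For lingering activation or weight loss, extend the rest to four days or replace the donor.
7. **Include untreated, cells-only, antibody-only and combined groups.** NK activity alone can hide an antibody effect. When attribution to human cells matters, choose IL-15 hosts lacking Fcγ receptors, because mouse myeloid cells also respond to trastuzumab.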